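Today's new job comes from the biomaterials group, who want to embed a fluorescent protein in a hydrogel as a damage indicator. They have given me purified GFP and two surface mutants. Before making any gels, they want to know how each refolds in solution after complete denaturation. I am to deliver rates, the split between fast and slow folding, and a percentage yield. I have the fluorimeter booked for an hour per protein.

An hour will not do, because I need to find out whether all the returning light reflects folding. A purified stock can apparently include misfolded molecules with unfinished chromophores. Given a second chance to fold, they go on to mature, typically providing 10–20% of recovery. Mistaking that for the proline-limited phase would make GFP's slow folding look about eight times slower than it is. It would also pad the yield.

Each protein gets two tubes, both held at 95 °C for 10 minutes in 8 M urea and 1 mM DTT. One also gets 5 mM dithionite to reduce the chromophore. I will dilute both 100-fold into the same aerated, dithionite-free buffer at 25 °C, with unheated protein alongside to track bleaching.

The reduced tube gives me kmat through F = A[1 − exp(−kmat·t)]. I cannot reuse the parent's value for the mutants, as variants range over roughly 0.01–0.1 min⁻¹. I want early readings no more than 25 seconds apart and about five maturation half-times overall, which exceeds three hours at 0.018 min⁻¹.

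For the other tube, I will sum three terms of the form Ai[1 − exp(−ki·t)], letting k3 float. GFP should give folding rates near 1.5 and 0.15 min⁻¹, with a third rate near 0.02 min⁻¹.

The deciding question is whether k3 equals kmat within error, ideally across proteins that mature at different speeds. If so, I will draw a separate branch from unfolded immature protein through folded dark protein to fluorescent protein. The group gets A1/(A1 + A2) and A2/(A1 + A2) as the split, A3/(A1 + A2 + A3) as maturation, and a yield labeled as excluding A3.

If the rates differ, I will investigate aggregation or trapped intermediates. An unneeded third term comes out. Should kmat crowd k2, I will hold k3 at the measured value and flag the amplitudes as uncertain. I will only have inferred the immature molecules, so I could look for species 2 or 20 Da heavier by intact mass spectrometry.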